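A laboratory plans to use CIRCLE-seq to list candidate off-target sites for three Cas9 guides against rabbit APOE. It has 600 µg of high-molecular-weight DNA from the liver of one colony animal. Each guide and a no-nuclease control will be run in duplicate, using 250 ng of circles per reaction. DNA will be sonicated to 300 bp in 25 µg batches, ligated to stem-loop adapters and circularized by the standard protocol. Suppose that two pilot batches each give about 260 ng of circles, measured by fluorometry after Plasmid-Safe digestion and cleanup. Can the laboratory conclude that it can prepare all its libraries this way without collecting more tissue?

Your three guides and one control, each in duplicate, make eight reactions and need 2 µg of circles. At about 260 ng per batch, that means eight batches, or 200 µg of starting DNA. Your stock covers 24 batches, or 22 if the pilots have to come out of the 600 µg. Even a separate duplicate control for every guide would bring the requirement to only 300 µg.

The likeliest way to run short would be for later batches to yield less than the pilots. Two batches say little about variation, and 260 ng is barely above 250 ng, so some will probably fall below one reaction's worth. However, they all come from the same DNA and can be pooled. The average yield would have to drop to about 90 ng before 22 batches failed to supply 2 µg, and two agreeing pilots give no reason to expect that. Recovery of about 1% looks poor, but heavy losses are normal in this protocol and are already included in your figure.

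You could also be misled if much of the fluorescence came from something other than circles, since the dye does not report topology. But you measured after Plasmid-Safe digestion and cleanup, which remove most linear DNA and free adapters, and this is the stage at which the protocol's 250 ng input is defined. A little surviving linear DNA would add background, which your no-nuclease controls reveal, without raising the input requirement. The later losses in cleavage and library preparation are likewise allowed for in that input.

Using one rabbit means you could miss sites created by variants in other colony animals, but that limits the scope of the candidate list and has no effect on how much DNA these libraries consume.

So yes, there is very little risk of needing more tissue. Go ahead as planned, with nearly three times the DNA required.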